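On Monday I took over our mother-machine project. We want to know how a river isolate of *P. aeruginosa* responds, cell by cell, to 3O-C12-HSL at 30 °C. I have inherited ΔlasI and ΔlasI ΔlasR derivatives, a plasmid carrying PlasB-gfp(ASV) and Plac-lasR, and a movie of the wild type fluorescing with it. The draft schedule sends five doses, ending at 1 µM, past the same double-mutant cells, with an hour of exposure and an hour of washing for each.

The host has to be settled first, because the wrong one could leave me with nothing to measure. Plac-lasR sometimes delivers no detectable LasR activity in this species. The movie cannot reassure me, since wild-type cells make their own receptor.

I will expose both reporter-carrying mutants to solvent and to 1 µM signal for about six hours. My default is ΔlasI. If it alone responds, I will regard LasR as coming from the chromosome. Should we later need the lasR deletion, I will express lasR from a promoter validated in this isolate and repeat the test.

Then I will measure how long the reporter lasts. I will move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k, and it could be about six hours despite the tag. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ). Fluorescence may need several hours to rise and over half a day to clear, so hourly washes would carry each response into the next.

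Each dose therefore gets its own uninduced exponential cells, imaged for at least six hours. I will choose the endpoint from both low and high doses, since low doses turn cells on later and early scoring would understate sensitivity.

I also cannot assume that 1 µM is the top of the curve. I will run solvent plus 1, 3, 10, 30, 100 and 300 nM and 1, 3 and 10 µM, going higher if there is no plateau. A second run will place closely spaced doses around the midpoint I observe.

I will report intensity alongside fraction ON, which saturates sooner, and measure growth at every dose, because slower division leaves GFP less diluted.

The receptor and timing cautions rest on little evidence, and other labs' experience is mixed. My host test and decay fit will show whether they apply here.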